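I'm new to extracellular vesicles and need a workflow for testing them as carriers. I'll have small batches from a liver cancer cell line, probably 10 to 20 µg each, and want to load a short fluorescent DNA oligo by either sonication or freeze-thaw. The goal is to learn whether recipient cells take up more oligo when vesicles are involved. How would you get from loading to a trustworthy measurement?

The customary route is to load, ultracentrifuge away the free oligo and treat cells with the pellet, but that cleanup can discard the signal you want. With about 15 µg of HepG2 vesicles, loaded by either of your methods, one spin leaves almost no oligo signal on capture beads. Vesicles may be lost, or weakly held oligo may detach. If you use another line, treat this as a risk to check.

I would leave the free oligo in and account for it:

1. Isolate the vesicles as usual. Ultracentrifugation is fine at this stage.
2. Load them in a small volume of cell-compatible medium, noting the total oligo used.
3. Add all of that mixture to the cells.
4. Give other wells free oligo at the same final concentration. For instance, 1 nmol in a 250 µL well calls for a 4 µM control.
5. After 4 or 8 hours, wash, fix and measure both by flow cytometry.

Report the gain over free oligo, which may be modest. Add a cleanup only after a spun-versus-unspun bead comparison shows that the signal survives it.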